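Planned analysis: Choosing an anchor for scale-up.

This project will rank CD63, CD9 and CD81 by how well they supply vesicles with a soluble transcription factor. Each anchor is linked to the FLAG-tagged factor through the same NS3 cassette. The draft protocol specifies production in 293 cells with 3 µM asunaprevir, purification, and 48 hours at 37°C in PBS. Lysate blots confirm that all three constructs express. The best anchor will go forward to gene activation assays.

The ranking will use cultures grown without asunaprevir, and the PBS incubation will be removed. Under the draft protocol, cargo would be expected to remain almost entirely fused, since isolated vesicles show no appreciable further cleavage over three warm days. We would be comparing faint free bands or ranking tethered protein. Without drug, cutting appears slow enough for some fusion to be sorted before its cargo detaches.

Each anchor will have three independent transfections, harvested at 48 hours and purified at 4°C. A small inhibited culture will locate each fusion band, and unanchored factor will establish passive loading.

The primary outcome will be free FLAG signal per particle, counted only if it resists proteinase K without detergent and disappears with detergent. The secondary outcome will be free / (free + fusion). It will not decide the ranking, because premature cleavage can produce a high fraction in poorly loaded vesicles.

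Support for this approach is limited to one cargo and producer line. We will therefore check each construct with a cleavage time course on an aliquot and test delivery separately.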